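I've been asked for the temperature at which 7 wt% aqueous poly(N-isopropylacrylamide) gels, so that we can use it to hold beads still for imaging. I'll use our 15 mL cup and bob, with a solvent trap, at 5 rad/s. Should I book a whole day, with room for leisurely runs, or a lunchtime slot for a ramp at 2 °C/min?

The short slot means reading a thermometer while everything is warming quickly. Unless thermometer and specimen are equally sluggish, events get stamped with the wrong temperature. With a cup and bob the stamp can be too low, plausibly because the sensor warms after the liquid. I'd then set the microscope stage too cold and watch the beads drift. Other groups' findings are mixed, so I need to establish the sign here.

I'll book the day. Fresh portions at 2, 1, 0.5 and 0.2 °C/min should show whether the onset shifts and where it levels out, and I'll trust only that slow, level range.

Even then, the G′ upturn may signal just a pre-gel state, ahead of gelation and cloudiness. I'll step upward from it with isothermal frequency sweeps, and hand over the temperature at which tan δ stops depending on frequency.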